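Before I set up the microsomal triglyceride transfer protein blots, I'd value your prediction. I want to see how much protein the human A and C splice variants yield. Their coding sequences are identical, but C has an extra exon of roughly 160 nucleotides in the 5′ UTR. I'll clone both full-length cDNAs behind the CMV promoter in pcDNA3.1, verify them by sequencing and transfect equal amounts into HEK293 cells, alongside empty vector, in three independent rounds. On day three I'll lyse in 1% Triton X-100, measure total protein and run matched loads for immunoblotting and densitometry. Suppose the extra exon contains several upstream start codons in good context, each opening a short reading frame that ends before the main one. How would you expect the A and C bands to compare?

Ribosomes scanning from the cap on C will meet those upstream start codons first, and in good context most will initiate there. After finishing a short reading frame, only a minority will reinitiate, and several such frames compound the loss. The proteins are identical, so stability, extraction and antibody recognition will match.

Could unequal transfection or transcription muddy that? The plasmids share a backbone and promoter and differ by only 160 bases in roughly nine kilobases, so delivery and transcription should be similar. Ordinary variation might be tens of percent, which is unlikely to mimic or hide a severalfold effect over three rounds. The upstream frames might also lower C's mRNA by promoting decay, but that pushes the same way and is part of the protein yield you want to measure.

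I'd expect both bands at about 97 kDa, with little or nothing in the empty-vector lane. A should be strong and C consistently much fainter, roughly severalfold lower and possibly near background.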